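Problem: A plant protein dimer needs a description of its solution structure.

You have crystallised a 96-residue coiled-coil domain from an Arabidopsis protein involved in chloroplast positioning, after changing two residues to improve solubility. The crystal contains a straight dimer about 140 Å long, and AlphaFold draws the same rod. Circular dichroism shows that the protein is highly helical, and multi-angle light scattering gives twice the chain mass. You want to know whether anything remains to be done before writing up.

Diagnosis: The shape in solution is still unmeasured. Two chains that each fold into a hairpin can form a short four-helix bundle with exactly the mass of your rod. Alternative helix packings have similar energies, so crystallisation and AlphaFold can both select one that does not dominate in solution.

Remedy: Steps 3 and 4 matter most.

1. Measure the masses of the wild type and mutant over a tenfold concentration range, because solubilising changes can alter assembly.
2. Collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where one wild-type species dominates.
3. Read the length from the maximum dimension of the distance distribution, P(r). Compare it with the crystal, allowing for unresolved residues. At 1.5 Å per residue, expect about 145 Å. Roughly half that suggests folding back.
4. Obtain the cross-sectional radius, Rc, from ln[qI(q)] = constant − q²Rc²/2, where I is intensity and q = 4π sin(θ)/λ. Fit the linear region with qRc below about 1.3. Two helices typically give 8–9 Å and four give 10–14 Å. A half-length dimer with the larger radius suggests two helices per chain.
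5. Fit complete models of all candidates to the whole curve. Look for χ² around 1–2, patternless residuals, and matching mass, length and thickness.
6. If hairpins are indicated, build them and refit. Where an extended antiparallel tetramer structure exists, halve it centrally and connect neighbouring helix ends with short loops, preserving the hydrophobic core.
7. Run replicated molecular dynamics alongside controls shifted in register by one to eight residues. A plausible model should hold while the controls drift.

Limits: The empirical radius ranges exclude mixtures and globular proteins. Similarly shaped registers or orientations need crosslinking or mutagenesis. Evidence on how often such agreement misleads is thin, so let your own curve decide. Until then, describe the solution architecture as untested.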